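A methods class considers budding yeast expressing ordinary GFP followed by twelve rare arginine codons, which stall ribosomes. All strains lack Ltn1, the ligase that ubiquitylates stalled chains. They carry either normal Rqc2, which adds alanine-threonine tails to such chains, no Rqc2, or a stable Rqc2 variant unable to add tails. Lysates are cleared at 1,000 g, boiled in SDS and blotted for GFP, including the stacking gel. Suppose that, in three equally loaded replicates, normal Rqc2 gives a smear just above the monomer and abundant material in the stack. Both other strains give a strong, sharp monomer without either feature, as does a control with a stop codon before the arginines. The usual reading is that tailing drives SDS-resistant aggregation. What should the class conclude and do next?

Material stuck in a stacking gel is evidence of SDS-resistant aggregation provided that it really contains the reporter, is not merely a large covalent product, and has not been created or lost unevenly during preparation. Let us see whether those conditions hold here.

Could the smear and stack be ubiquitin chains? Ltn1 is absent throughout, and although another ligase might act, a smear just above the monomer that vanishes with the tailing activity fits tails of varying length much better. Could they be chains still attached to tRNA? That should give a fairly discrete shifted band, far too small to stay in the stack.

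Perhaps GFP or the arginine stretch clumps on its own, especially when boiled. But the stop control shows that GFP alone does not, and the two strains without tailing carry the same stalling construct through the same treatment. Their strong monomer bands also argue against there simply being too little reporter to detect.

The clearing spin deserves a thought, because a hard spin could discard aggregates and make a strain look clean. However, 1,000 g mainly removes cells and large debris, and abundant stack material evidently survives it. To rescue this objection, we would need both other strains to make a separate class of much larger aggregates while retaining plenty of monomer, and nothing points that way.

Finally, deleting Rqc2 removes more than tailing, since the protein also binds the stalled large subunit. The stable variant addresses exactly that concern. The protein is present, tailing is lost, and the stack material disappears along with the smear, in all three replicates.

I am therefore confident that the usual reading stands. The class should conclude that, without Ltn1, tailing by Rqc2 drives this stalled reporter into SDS-resistant aggregates. The blot does not establish amyloid structure or toxicity, but their claim needs neither. They can write up the result as it is, with no further control.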